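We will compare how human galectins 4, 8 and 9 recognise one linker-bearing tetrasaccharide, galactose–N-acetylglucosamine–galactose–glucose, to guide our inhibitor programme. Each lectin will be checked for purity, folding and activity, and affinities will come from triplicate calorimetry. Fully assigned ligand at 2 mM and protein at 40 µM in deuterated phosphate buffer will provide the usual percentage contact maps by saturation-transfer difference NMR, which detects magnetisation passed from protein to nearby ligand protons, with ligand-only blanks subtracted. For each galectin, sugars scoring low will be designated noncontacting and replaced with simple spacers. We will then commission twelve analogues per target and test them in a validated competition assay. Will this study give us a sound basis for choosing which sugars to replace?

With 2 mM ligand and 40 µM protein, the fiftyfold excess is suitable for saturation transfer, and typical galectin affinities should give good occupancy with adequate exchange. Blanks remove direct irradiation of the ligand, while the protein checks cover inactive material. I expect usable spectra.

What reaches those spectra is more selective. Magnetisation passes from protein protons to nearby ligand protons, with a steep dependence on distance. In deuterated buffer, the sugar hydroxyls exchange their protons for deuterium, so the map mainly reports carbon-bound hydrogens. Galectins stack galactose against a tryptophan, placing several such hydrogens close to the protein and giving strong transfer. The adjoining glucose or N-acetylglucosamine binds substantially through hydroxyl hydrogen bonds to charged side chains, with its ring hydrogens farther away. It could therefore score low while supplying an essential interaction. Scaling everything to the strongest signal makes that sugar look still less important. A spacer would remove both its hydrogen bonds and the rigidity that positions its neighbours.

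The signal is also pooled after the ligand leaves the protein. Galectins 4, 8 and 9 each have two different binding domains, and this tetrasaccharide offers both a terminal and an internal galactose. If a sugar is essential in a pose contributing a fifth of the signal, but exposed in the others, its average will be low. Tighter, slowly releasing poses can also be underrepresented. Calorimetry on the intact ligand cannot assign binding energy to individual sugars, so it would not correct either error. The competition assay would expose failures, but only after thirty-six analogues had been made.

Both arguments assume that every sugar remains visible once protein is added. Does it? Stacking on tryptophan can shift a proton's resonance considerably, and exchange between two frequencies can broaden its line. With at most four percent of the ligand bound, one might expect little effect, and the stated conditions cannot settle it.

It took an experiment to show that a central binding residue can broaden until it gives no measurable transfer, even at fiftyfold excess. Documented examples are few, and exchange is the presumed cause. Normalisation then awards the top score to a surviving signal, so we could replace the very galactose that binds. Subtracting blanks cannot restore it.

I am fairly sure that the study is unsafe as written, though I cannot predict which galectin would be affected. Before calculating percentages, I would overlay each mixture's unfiltered off-resonance spectrum on the free ligand's. Selective broadening should count as probable involvement, with that protein's map read qualitatively. Only sugars that stay sharp and lack transfer should become candidates, confirmed by calorimetry on truncated ligands.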